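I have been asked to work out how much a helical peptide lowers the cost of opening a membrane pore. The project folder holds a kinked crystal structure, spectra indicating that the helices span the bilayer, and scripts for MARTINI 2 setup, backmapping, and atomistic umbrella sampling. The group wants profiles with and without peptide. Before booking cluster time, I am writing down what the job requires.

A peptide folded over inside a pore can take microseconds to straighten, even in a coarse-grained model. My atomistic windows will last about 50 ns, so I will largely be measuring whichever shapes I supply.

That makes copying the crystal kink risky. Labeling it a turn would remove helical restraints and let U shapes in. They hold a pore open less well, so I could land tens of kJ/mol too high with a perfectly steady curve.

Nothing here suggests sharp bending in the pore, so I will label every residue helical. Any natural kink can return once the atomistic peptide runs free.

I will start with peptides on one leaflet, hold a small defect for 5 µs, and confirm that they line it. Then I will widen it in 500 ns stages and relax each window for another 500 ns before backmapping. I need three independent preparations and a bare bilayer.

Not every lab finds the same effect, so I will count straight and folded peptides at both resolutions. Spare time goes to a hinged run, reported on its own.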